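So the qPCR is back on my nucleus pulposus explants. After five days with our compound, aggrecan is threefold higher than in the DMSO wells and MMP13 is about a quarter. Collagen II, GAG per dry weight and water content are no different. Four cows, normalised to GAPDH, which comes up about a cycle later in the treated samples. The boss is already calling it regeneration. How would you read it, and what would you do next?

I'd read it as a promising anti-catabolic signal, with no evidence of regeneration yet. That would require lost matrix or function to be restored, and your matrix measures haven't moved, although five days is early to expect it.

The immediate problem is GAPDH. If RNA input was equal, a cycle later suggests the compound halves it, doubling every normalised value. Aggrecan would then be up only about 1.5-fold, MMP13 down to an eighth, and collagen II roughly halved. That's plausible in such glycolytic cells. If you simply had less amplifiable cDNA, your original figures could stand. The MMP13 drop survives either way.

I'd work in this order:

- Rerun the existing cDNA with two or three other reference genes, such as RPL13A, YWHAZ and HPRT1. If only GAPDH shifts, use the geometric mean of the stable ones. If all shift, check RNA quantity, quality and explant viability, then repeat the reverse transcription.
- Plot each cow's paired result and do the statistics on delta Ct values. Check the raw MMP13 Cts too, since fold changes get shaky in the mid-thirties.
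- Assay any saved medium for GAG, because reduced release can show up before tissue content changes. Add ADAMTS4, ADAMTS5 and MMP3 to the qPCR.
- If the signal holds, run three to four weeks with about six cows. Deplete the matrix first with IL-1 beta or a mild enzyme digest, then start the compound at two or three doses. Include healthy and matched DMSO controls, and harvest one set when treatment starts to distinguish rebuilding from slower loss. Constrain swelling, as free nucleus explants leak enough GAG to hide a benefit.

For that study, measure GAG, collagen, DNA and histology, ideally with sulphate incorporation for new synthesis and a compression test for function.

For now, tell the boss: "MMP13 is down, aggrecan may be up, and matrix is unchanged at five days. We're checking the reference gene before testing for repair."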